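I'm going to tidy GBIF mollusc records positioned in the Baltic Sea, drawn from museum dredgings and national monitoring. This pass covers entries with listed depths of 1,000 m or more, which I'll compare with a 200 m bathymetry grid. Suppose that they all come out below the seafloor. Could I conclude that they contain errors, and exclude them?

You are testing bottom samples against an estimated bottom, and such tests can mislead when small errors decide the verdict. That probably explains why pixel filters can reject about half of the depth-bearing records in shelf compilations, although results are mixed and each dataset needs its own check.

That explanation requires a narrow miss. The Baltic is nowhere as deep as 500 m, so your entries would miss by more than 500 m wherever in it they were collected. You are effectively running a coarse contour check, which picks out gross contradictions. Either depth or position must be wrong, though you can't tell which. Exclude them as planned and report the count.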